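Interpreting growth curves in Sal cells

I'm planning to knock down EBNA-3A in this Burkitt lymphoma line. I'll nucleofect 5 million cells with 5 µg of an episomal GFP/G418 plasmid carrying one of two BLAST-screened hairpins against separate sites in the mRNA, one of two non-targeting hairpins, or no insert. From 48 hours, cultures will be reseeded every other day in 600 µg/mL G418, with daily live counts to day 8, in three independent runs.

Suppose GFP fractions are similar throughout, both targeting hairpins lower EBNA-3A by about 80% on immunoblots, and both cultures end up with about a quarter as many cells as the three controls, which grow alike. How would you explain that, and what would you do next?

The most informative detail is that two hairpins against separate sites give the same knockdown and the same growth defect. Any single hairpin can slow cells by silencing unintended transcripts, and BLAST screening does not exclude the short seed matches responsible. Here, however, two different sequences would each have to hit something else important and happen to produce the same deficit, which is unlikely.

General hairpin toxicity fits poorly too, because both non-targeting cultures grow like the empty-vector culture. Similar GFP fractions also argue against unequal delivery leaving some cultures more vulnerable to G418. With agreement across three runs, off-target effects are not a serious competing explanation.

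I would conclude that Sal cells need EBNA-3A for normal population growth. A quarter as many cells amounts to two fewer net doublings, or roughly one lost every three days if the effect builds over days 2 to 8. That is a substantial dependence, particularly with about a fifth of the protein remaining.

Live counts do not say whether the cells divide less or die more, so that is the next question. At about days 4 and 6, I would measure EdU incorporation with DNA content, together with annexin V and a viability dye. Fewer S-phase cells with an enlarged G1 fraction would indicate arrest, while increased annexin V staining and PARP cleavage would indicate apoptosis. Both may contribute.

In the same samples, I would blot for p21, p16, Rb phosphorylation and BIM, since EBNA-3A helps repress cell-cycle inhibitors and pro-apoptotic genes. If one of these inhibitors rises before growth slows, knock it down together with EBNA-3A. Restored growth would identify it as a route through which EBNA-3A keeps these cells expanding.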